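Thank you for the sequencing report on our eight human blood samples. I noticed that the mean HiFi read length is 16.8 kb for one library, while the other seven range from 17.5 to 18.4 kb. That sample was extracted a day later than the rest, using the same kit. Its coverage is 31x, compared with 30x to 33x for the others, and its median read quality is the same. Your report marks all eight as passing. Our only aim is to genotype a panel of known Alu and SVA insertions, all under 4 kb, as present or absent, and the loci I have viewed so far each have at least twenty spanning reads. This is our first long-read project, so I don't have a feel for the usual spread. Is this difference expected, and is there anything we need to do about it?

Yes, this difference is expected, and you don't need to do anything about it. HiFi libraries commonly average about 15 to 20 kb, and differences of 1 to 2 kb within a batch arise routinely from shearing and size selection. There is no reason to suspect that the later extraction harmed the sample, as its coverage and read quality match the others.

For your purpose, what matters is having reads that cross each insertion site with flanking sequence on both sides. A 16.8 kb read is more than four times the length of your largest insertion, and twenty spanning reads is ample for a confident call. At that depth, a heterozygote should show about ten reads for each allele, although splits such as 7 and 13 are common by chance.

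You can genotype all eight samples together with the same settings. As you would in any project, look in IGV at any locus with fewer than about ten spanning reads, or with only one or two supporting the insertion, before calling it. Reads ending inside an insertion may appear as soft-clipped rather than showing an insertion marker, so take care not to count those as evidence of absence.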